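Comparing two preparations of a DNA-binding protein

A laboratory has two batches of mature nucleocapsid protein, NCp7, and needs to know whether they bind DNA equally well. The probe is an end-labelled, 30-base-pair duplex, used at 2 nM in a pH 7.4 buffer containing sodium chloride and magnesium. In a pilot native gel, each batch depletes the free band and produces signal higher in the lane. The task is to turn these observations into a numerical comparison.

Before measuring a gel shift, decide where the complex should migrate. NCp7 can accelerate long, dilute single-stranded circles when magnesium is present and the protein approaches saturation, because it draws an open coil into a small particle. A 30-base-pair duplex is already a stiff rod only about 10 nm long and cannot shrink in that way. Added protein increases its mass and reduces its net charge, so conventional scoring by retardation is appropriate.

1. Measure the concentration of both protein stocks by the same method. An error here passes directly into the comparison.

2. Prepare a twofold dilution series of each batch, extending well above and below the transition in the pilot gel. Include a sample without protein.

3. Add the same amount of probe to every tube, keeping the buffer, volume and temperature constant. Check that a longer incubation does not change the result.

4. Separate both series on native polyacrylamide under identical conditions, keeping the gel cool. Record an image within the linear range of the detector.

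5. Subtract background and measure the free and retarded signals. The fraction bound is the retarded signal divided by the sum of the two. Record any material in the wells separately, and leave heavily aggregated samples out of the fit.

6. Plot fraction bound against protein concentration and fit the concentration that gives half-maximal binding. Treat this as an apparent affinity, since several proteins may occupy one duplex and some complexes may dissociate during the run.

7. Repeat with independently prepared dilutions, and compare the difference between batches with the variation between repeats.

Similar midpoints and plateaus support equivalent binding under these conditions. A reproducibly higher midpoint indicates that a batch binds more weakly or contains less active protein.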